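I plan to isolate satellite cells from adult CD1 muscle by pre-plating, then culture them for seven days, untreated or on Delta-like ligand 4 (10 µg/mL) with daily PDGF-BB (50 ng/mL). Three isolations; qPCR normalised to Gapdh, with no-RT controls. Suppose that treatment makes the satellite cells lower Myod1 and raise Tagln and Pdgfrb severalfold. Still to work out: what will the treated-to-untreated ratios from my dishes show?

My qPCR will average over everything in the dish, so I need to consider what pre-plating leaves behind. It enriches for myogenic cells but usually retains some fibroblasts and perivascular cells. These express Pdgfrb and Tagln, lack Myod1, and can proliferate in PDGF-BB. Could they distort the ratios enough to change the result?

As a rough illustration, I'll let them supply a tenth of the RNA and express ten times as much Pdgfrb as untreated satellite cells. The untreated dish then reads 0.9 plus 1, or 1.9. A fourfold rise in the satellite cells takes that to 4.6, a ratio of about 2.4. If treatment also expands the contaminants to three tenths, the ratio becomes about 3. So their background trims the increase, while their expansion pushes it back up. To hide the response, they would have to supply nearly all the baseline transcript and remain unresponsive themselves, which seems unlikely in a reasonably enriched culture given their own growth factor.

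Could they account for the whole pattern instead? That same expansion alone would roughly double Pdgfrb, but it would lower Myod1 by only about a fifth. A severalfold fall in Myod1 through dilution would require them to take over most of the dish, which I should notice under the microscope. In any case, I am supposing that the satellite cells really respond, and contaminant growth would move all three markers in the same directions as that response.

I therefore expect treated-to-untreated ratios clearly below one for Myod1 and clearly above one for Tagln and Pdgfrb, probably by a few fold, although they won't be exact per-cell changes. Co-staining for Pax7 or desmin with PDGFR-beta would help me assign the change to myogenic cells, but the dishes should show the supposed pattern.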